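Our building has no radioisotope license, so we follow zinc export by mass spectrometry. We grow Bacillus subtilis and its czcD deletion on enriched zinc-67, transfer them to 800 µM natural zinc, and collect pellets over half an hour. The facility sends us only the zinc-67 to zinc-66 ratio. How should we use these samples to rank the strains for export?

Ask for absolute isotope amounts per cell before and after transfer, because incoming zinc lowers that ratio even without export. Calculate total zinc and retained label, subtracting natural zinc-67. Then determine each strain's half-inhibitory concentration for growth. If 800 µM approaches it, accumulating zinc may inhibit cells and dilute their label, leaving its release unchanged or slower. Test several doses, starting around a tenth of that concentration, and rank the strains where neither shows soaring total zinc. Evidence for a slowdown with stable isotopes is lacking, so check rather than assume one.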